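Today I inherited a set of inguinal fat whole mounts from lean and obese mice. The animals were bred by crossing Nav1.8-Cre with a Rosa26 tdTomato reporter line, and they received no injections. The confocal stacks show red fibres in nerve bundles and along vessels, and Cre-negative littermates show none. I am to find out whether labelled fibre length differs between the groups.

Could whole axon classes be invisible? That can happen in this depot with systemic AAV9-hSyn1, which may skip tyrosine hydroxylase-positive and CGRP-positive fibres even after anti-GFP staining. EF1α is then the better starting point, although findings vary between labs and need checking by co-stain. My reporter is inherited, however, so neither viral delivery nor the hSyn1 fragment is involved. I will trace the stacks as usual, blind to group, and compare Nav1.8-lineage fibre length per tissue volume, with one value per mouse and adipocyte size reported alongside.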